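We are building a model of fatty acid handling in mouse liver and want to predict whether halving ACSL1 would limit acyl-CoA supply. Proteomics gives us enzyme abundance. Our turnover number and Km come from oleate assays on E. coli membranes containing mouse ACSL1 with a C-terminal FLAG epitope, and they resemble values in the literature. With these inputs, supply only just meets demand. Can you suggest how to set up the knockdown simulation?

Remeasure the turnover number first, because your bottleneck may come from the construct. A short C-terminal tag can leave human ACSL6 working at about a tenth of its N-terminally tagged rate, and mouse ACSL1 may also be slowed. Literature values offer no independent support if they came from similarly tagged proteins.

1. Build full-length ACSL1 with an N-terminal His6 tag and linker, ending at its native last residue.
2. Express it, your FLAG version, untagged ACSL1 and empty vector in separate cultures.
3. Measure monomer plus dimer with a single antibody against ACSL1.
4. Vary oleate at about 0.1 mM Triton X-100, with ATP optimized within 1–20 mM and conversion below 20%.
5. Subtract the vector background, divide by moles of enzyme, and fit turnover number and Km. Adopt the untagged values if the constructs differ.
6. Simulate supply as turnover number × abundance × S / (Km + S), where S is available oleate, at full and half abundance.

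Reports are mixed, and the penalty for FLAG on ACSL1 could be quite different or absent. Check it this way instead of rescaling your input by ten.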